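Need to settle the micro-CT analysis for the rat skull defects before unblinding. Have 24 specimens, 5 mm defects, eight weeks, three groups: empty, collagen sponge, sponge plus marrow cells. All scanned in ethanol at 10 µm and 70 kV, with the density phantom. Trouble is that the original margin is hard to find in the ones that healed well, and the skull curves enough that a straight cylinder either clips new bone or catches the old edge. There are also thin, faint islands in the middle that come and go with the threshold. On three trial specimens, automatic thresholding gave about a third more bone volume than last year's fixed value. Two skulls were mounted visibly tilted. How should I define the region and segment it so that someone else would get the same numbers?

Use a fixed-size cylinder on reoriented scans, with one calibrated density threshold for all specimens. Automatic thresholds shift with the amount of bone present, which can bias the group comparison.

- Reorient every scan to a plane fitted to the intact bone around the defect, resampling once with the same interpolation. This handles the tilted pair.
- Centre a 5 mm circle on the surviving margin, checking all three planes. Where it has vanished, use suture landmarks and surgical records.
- Make a concentric 4.5 mm cylinder your primary region to avoid the old edge, with the full 5 mm as secondary.
- Use one height that clears the most curved skull. Report bone volume in mm³, since BV/TV would depend on that empty space.
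- Apply one light Gaussian filter (sigma 0.8, support 1), then threshold in mg HA/cm³. Check last year's value against greyscale slices from several blinded scans, and keep it if it fits and the calibration matches. Otherwise, use the median automatic threshold from regions containing similar amounts of intact bone and soft tissue.
- Remove specks below a fixed size, say 25 voxels, but keep larger disconnected islands. Histology can show whether they are bone.

Repeat at thresholds 15% either side, and report whether the conclusion holds. Before unblinding, save the script, transforms and masks, and have a colleague independently redo six specimens, aiming for agreement within about 5%.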